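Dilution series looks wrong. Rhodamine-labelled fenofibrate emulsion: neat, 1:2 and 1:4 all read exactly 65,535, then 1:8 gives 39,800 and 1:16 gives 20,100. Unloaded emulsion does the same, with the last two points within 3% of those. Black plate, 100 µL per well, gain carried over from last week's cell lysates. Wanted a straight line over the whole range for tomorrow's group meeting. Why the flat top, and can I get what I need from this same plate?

The detector is saturated: 65,535 is the largest number a 16-bit reader can report, and last week's gain is too high for these samples. You can almost certainly use the same plate, provided it hasn't dried out.

1. Run automatic gain adjustment on a neat well, or lower the gain until it reads about 50,000. Your dilute points predict roughly 320,000 for neat at the current setting, so you need six to seven times less signal. Gain is often nonlinear, so adjust by trial.
2. Shake briefly to redisperse any cream, then reread every well at that setting, including a diluent blank. Don't mix readings from different gains.
3. Subtract the blank and plot against relative concentration. Each dilution should halve the signal, as your 1:8 and 1:16 already do.

If the top still bends at lower gain, that is probably inner filtering or scattering by the droplets. In that case, show the linear range and dilute future samples into it. Adding 1:32 and 1:64 in spare wells now will give you enough points either way.

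The agreement within 3% suggests fenofibrate isn't affecting the signal at those dilutions. Keep the plate sealed and dark, and reread it today if you can.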